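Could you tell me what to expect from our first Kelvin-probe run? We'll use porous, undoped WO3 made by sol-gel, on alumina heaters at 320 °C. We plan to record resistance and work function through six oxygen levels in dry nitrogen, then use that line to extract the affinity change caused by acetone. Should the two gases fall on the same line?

They might, but your extraction takes for granted that the reference treatment moves just one term of a sum. When a model has no place for a real contribution, its remaining terms swell or shrink to cover it. Ecologists who allow tracked seals only travel and one kind of search find broad searching counted as travel.

For you, any surface dipoles from oxygen would be counted as band bending, and the skewed slope would give acetone a false affinity shift, in either direction.

You may get no oxygen line at all. Flame-made, undoped γ-WO3 at sensing temperature can give a non-monotonic relation, possibly from molecularly adsorbed oxygen, even while acetone gives a log-linear one. I can only suspect this of a sol-gel film, so check that R and φ each climb reversibly with oxygen and that ln R is linear in φ. If not, don't fit those points. Run acetone from sub-ppm to tens of ppm in dry air at fixed oxygen, fit ln(R/R_air) = Δφ/(mkT), and rely on that slope instead.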